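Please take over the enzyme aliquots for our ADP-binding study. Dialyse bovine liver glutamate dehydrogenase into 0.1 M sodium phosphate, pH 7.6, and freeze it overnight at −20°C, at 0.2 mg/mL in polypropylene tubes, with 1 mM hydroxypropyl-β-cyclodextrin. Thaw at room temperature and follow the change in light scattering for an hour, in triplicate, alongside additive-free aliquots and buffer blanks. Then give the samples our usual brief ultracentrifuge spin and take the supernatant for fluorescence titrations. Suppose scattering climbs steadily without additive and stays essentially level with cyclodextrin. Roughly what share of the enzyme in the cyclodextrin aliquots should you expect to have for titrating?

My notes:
The tempting figure is nearly all of it, so I should check what a level trace actually measures. Sodium phosphate is a harsh buffer to freeze slowly, because the dibasic salt crystallises and the remaining liquid can fall by about three pH units. At 0.2 mg/mL the enzyme also meets a lot of ice surface for its mass. Cyclodextrin at 1 mM is only about 0.15% by weight, plausibly enough to shield interfaces but too little to count on against the acidification.

Could the additive disguise scattering optically? Hardly, since it is small, dilute and barely changes the refractive index. Could the spin remove healthy enzyme? The hexamer is around 330 kDa and self-associates, but association is modest at this concentration, and a brief routine clearing run should leave most of it in solution.

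What bothers me is the starting point. My clock begins after thawing, whereas the damage has had all night to happen, and the two sets of tubes need not enter that hour in the same state. The additive-free sample contains particles that are still growing. The cyclodextrin sample might contain intact hexamers, or aggregates that have already formed and stopped growing. Both would give a level trace, and the ultracentrifuge would remove those aggregates. Buffer blanks cannot tell me what undamaged enzyme should scatter, and nothing in this comparison has escaped freezing. So I would have evidence that cyclodextrin halts growth after thawing, with no measurement of yield.

I can't calculate a share from that. For planning I'll budget on roughly half, which is a loose guess that could be well out in either direction. I am confident that substantial loss is a real risk, though good recovery remains possible. Before freezing the whole batch, I'll take one aliquot through the procedure and compare its supernatant absorbance at 280 nm with that of an unfrozen, identically spun portion containing cyclodextrin. That measured recovery will set how many titrations I plan.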